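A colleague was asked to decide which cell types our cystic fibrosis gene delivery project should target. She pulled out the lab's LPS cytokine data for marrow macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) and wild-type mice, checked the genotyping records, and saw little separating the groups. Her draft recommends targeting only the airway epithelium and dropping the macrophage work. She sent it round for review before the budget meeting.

These data cannot justify dropping macrophages. The strain's human CFTR transgene, although meant for the intestine, is also expressed in macrophages, so both groups probably had CFTR. Functional rescue is unproven, but it could explain the similarity, and genotyping cannot reveal expression.

She should repeat the stimulation using transgene-free Cftr-null donors and wild-type littermates. She should confirm deficiency in the differentiated cells with RT-PCR for both mouse and human transcripts, including positive controls, and with an antibody recognizing both proteins. Until then, macrophages stay on the target list.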